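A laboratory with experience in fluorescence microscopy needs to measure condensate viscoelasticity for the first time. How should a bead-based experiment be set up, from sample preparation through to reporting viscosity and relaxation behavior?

Start with passive video particle tracking, which needs only a fluorescence microscope and a fast camera. Add PEG-passivated fluorescent beads, 200 to 500 nm across, before inducing phase separation, aiming for a few per droplet. Carboxylated beads are an alternative if these are excluded. Let droplets settle and fuse to at least 20 µm in a sealed, passivated chamber at a fixed temperature.

Using a 60× or 100× objective, record several thousand frames at 20 to 100 frames per second with short exposures. Track beads several micrometres from any surface with TrackMate or trackpy, collecting at least 50 tracks from three preparations. Measure immobilized beads for the noise floor and glycerol solutions for calibration.

Correct for drift and plot mean squared displacement (MSD) against lag time. Where the log-log slope is one, fit the two-dimensional MSD = 4Dt and calculate viscosity as kT/(6πaD), with a the bead radius. Shallower slopes above the noise floor suggest viscoelasticity. The generalized Stokes-Einstein relation then gives G′ and G″. Fit both together, with frequency in rad/s, to two Maxwell modes, or one if that suffices, and take the slower time as the network relaxation time. The inverse crossover frequency can be much shorter because it can follow the fast mode. Agreement between two bead sizes argues against probe artifacts.

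Report viscosity, fitted times and mode viscosities, frequency range, temperature, sample age and variation between preparations. The fit needs no crossover, but the slower time should lie within your measured window. Gels and broad spectra may have no single time, so report their moduli. Optical tweezers are better when relaxation is too fast or beads barely move.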